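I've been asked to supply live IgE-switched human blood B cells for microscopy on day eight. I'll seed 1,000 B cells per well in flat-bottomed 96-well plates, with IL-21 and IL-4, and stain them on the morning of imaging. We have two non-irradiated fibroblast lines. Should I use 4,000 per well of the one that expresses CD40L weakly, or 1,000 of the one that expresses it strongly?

These look like two ways of delivering one dose, but the stimulus won't be acting alone. When cells receive two instructions together, turning one up can change the price of obeying the other. Nor can I assume that many weak sources equal a few strong ones.

CD40L tells my cells to divide, while IL-4 directs switching to IgE. Perhaps the DNA breaks made during switching need a pause that strong stimulation overrides, although that is untested. What is known is that IL-4 can cost viability even at 1 ng/mL, and costs more on high-expressing feeders. The strong line would probably leave me fewer healthy cells to image.

I can't drop IL-4, since I need IgE, so I'll take the weak line at 4,000 per well. Being generous matters, as using only 1,000 of those could lose over half the yield. I'll titrate IL-4 upward from 0.1 ng/mL, give it only at seeding, and replenish just IL-21, at 10 ng/mL. Because "weak" is relative, my pilot will include both lines at matched densities, but plentiful low expressers are my working choice.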